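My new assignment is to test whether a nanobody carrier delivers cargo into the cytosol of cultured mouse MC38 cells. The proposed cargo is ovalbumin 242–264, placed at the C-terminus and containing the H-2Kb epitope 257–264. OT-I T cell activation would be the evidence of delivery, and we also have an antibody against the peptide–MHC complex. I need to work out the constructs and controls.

This cargo has a native lead-in and finishes on the epitope's last residue. For pp65 495–503 on an IgG heavy chain, that arrangement loads HLA-A*02:01 from outside the cell, and a native tail cures it. Neither finding is established for my mouse system, but I can't treat OT-I activation alone as proof of entry.

I'll start with ovalbumin 242–277, giving 13 native residues downstream. I won't try just a few, since pp65 needs about seven to be displayed at all.

First I'll expose the cells to fusion, nanobody alone or minimal peptide, each at 4 µM, for 3 hours at 4 °C, and stain cold for peptide–H-2Kb. A failed peptide control calls for troubleshooting. Fusion staining above nanobody calls for a different tail.

If it passes, I'll compare it with an escape-deficient version at 37 °C using my assay dose and OT-I cells, which may detect loading that I can't stain. If both activate, I'll redesign. If neither does, I'll investigate delivery and processing. I'll keep the construct if it alone activates them.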